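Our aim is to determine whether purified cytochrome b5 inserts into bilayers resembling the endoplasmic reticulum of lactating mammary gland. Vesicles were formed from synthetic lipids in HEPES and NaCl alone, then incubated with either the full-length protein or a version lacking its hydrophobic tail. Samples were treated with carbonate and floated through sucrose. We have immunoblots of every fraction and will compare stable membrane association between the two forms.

Carbonate removes most surface-bound protein while leaving bilayer-anchored protein with the lipid. That reading becomes unreliable in casein-filled organelles, where unextracted contents can float too and saponin in a micelle-dissociating buffer is needed. These vesicles enclose only buffer, so the ordinary interpretation applies. For each form, we will divide the signal in the floating fractions by the total recovered signal and compare that share across independent preparations. Greater flotation of the full-length protein will be taken as evidence of stable, tail-dependent membrane association.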